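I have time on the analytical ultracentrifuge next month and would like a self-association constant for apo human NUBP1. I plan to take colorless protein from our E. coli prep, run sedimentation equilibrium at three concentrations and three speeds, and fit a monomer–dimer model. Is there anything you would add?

Add a chelation step. NUBP1 can purify completely dimeric with virtually no cluster, yet becomes monomeric after chelation, so your fit could wrongly imply tight apo self-association.

Leave some overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0. Compare its size with untreated stock, an ionic-strength-matched mock and a folded mutant lacking both shared C-terminal cysteines. After removing chelator, check that cluster reconstitution restores dimer only when sulfide and those cysteines are present. If just the chelated and mutant samples start as monomers, spend your rotor time on chelated wild type.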